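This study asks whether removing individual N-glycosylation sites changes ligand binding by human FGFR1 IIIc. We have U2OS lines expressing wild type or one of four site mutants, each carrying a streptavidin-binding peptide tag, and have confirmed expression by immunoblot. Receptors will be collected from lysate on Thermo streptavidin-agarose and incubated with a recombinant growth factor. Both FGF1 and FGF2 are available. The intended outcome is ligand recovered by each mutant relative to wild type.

Use FGF2 as the ligand, and include FGF2 with empty beads in every run. FGF1 is attractive for its broad isoform recognition and lower positive charge, but it can adhere strongly to this resin without any receptor. Elution pools resin-bound and receptor-bound ligand, drawing every ratio toward one and potentially hiding a site that matters.

**Preparation.** About two million cells per sample will be lysed in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40 with protease inhibitors, briefly sonicated and clarified. Lysates will be mixed with equilibrated resin for one hour at 4°C, and the beads rinsed with lysis buffer followed by PBS.

**Binding.** Receptor beads and matching volumes of empty beads will each receive 5 µg FGF2, without added heparin, for one hour at 4°C. Washes will use lysis buffer containing 0.3% Nonidet P-40 and then PBS. Laemmli eluates will be blotted for FGF2 and FGFR1.

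**Acceptance.** These starting conditions have little validation and no reported optimization. A pilot must therefore show much more FGF2 on wild-type beads than on empty beads, and that contrast will set resin volume and wash number. Runs dominated by background will be repeated, because subtraction cannot reliably correct them.

**Calculation.** We will compute binding as (FGF2 on receptor beads − FGF2 on empty beads) / captured FGFR1. Each mutant value will be divided by the wild-type value from the same blot, and ratios will be reported for each independent repeat.

**Interpretation.** Our dose is about 600 nM in 500 µL and may saturate receptors of different affinities. Any claim of unchanged affinity will require a downward titration. Conclusions will apply to lysate only, since a glycosylation mutant can bind ligand after extraction without ever reaching the cell surface.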